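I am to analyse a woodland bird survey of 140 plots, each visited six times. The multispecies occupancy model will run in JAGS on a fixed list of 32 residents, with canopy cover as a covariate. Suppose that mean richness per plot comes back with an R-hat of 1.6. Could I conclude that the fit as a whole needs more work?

Such a thorough survey makes me hesitate. When nearly every species has been found, augmented models can give a dreadful R-hat for total richness while the community parameters converge. Their inclusion indicators barely move, probably because each can switch only while its species occupies no sampled plot.

But that takes inclusion indicators, and a fixed list has none. All 32 species belong to my community at every iteration, and plot richness is just the sum of their occupancy states.

So yes, I would read 1.6 as ordinary nonconvergence. I would look at the occupancy and detection traces, check the model, and run longer before reporting anything.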